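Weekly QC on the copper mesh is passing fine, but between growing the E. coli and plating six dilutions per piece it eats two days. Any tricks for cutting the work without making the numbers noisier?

The biggest saving is to stop plating dilutions you never count. Use your past results to pick the two or three that bracket the countable range, separately for mesh and controls. Then I'd make these changes, in order:

1. Dilute in a 96-well plate with a multichannel, 20 µL into 180 µL, mixing well and changing tips at each step.
2. Spot the controls, using five 10 µL drops per dilution, so several dilutions share one well-dried plate. Aim for about 100 colonies in total, which gives roughly 10% counting error.
3. Keep a full spread plate for the undiluted mesh eluate, because smaller volumes worsen your detection limit.
4. Start the overnight broth from single-use frozen aliquots, then adjust to a fixed OD. This saves streaking and keeps the inoculum consistent. Avoid testing freshly thawed cells, as freeze injury can exaggerate the kill. If you currently harvest from agar, broth-grown E. coli can be harder for copper to kill. That may not hold in every lab, so compare both on your mesh before switching.
5. Prepare plates and diluent in monthly batches, or buy them ready made.

Keep the same number of mesh pieces and controls, since variation between pieces usually exceeds plating error. Run both plating methods on the same eluates for three weeks, and switch if they agree within about 0.2 to 0.3 log with no consistent bias. You'll still have the incubations, but bench time should fall to a few hours.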